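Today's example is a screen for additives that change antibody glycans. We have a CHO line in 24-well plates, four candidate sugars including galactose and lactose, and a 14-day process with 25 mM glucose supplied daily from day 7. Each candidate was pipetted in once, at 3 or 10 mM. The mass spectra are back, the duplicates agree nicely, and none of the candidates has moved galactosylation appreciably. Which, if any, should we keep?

Keep them all for one more plate. Think about what those cells saw: one small helping of test sugar, and a bigger helping of glucose every day. Under those conditions a useful precursor can fail, and fail very reproducibly.

So make the candidate part of the daily ration. Choose a fraction, multiply it by our 25 millimolar, give that much test sugar, and make up the remainder with glucose. For galactose, try 10, 21, 42 and 83 percent by moles, against glucose alone. At 42 percent, you feed 10.5 millimolar galactose and 14.5 glucose. Watch viability and osmolality, and back off the fraction if glucose runs dry. Then take the lowest useful fraction with acceptable titer into a pH-controlled bioreactor.

Will everything improve? No. Lactose may do about the same either way, and labs disagree about how well this works, so test your own line. Nor can we say glucose competition is the reason, because we have just changed dose and timing too. To find out, repeat those daily doses in wells that keep all their glucose.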